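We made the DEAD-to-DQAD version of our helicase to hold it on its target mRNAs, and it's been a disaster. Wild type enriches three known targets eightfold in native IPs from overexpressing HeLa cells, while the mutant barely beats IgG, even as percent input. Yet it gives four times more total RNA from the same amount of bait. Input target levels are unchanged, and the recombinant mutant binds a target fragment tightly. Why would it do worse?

My best bet is that the mutant is trapped on the wrong RNA. DEAD-box proteins need ATP hydrolysis to release efficiently, so DQAD can clamp onto whatever it meets first, mostly rRNA and other abundant species. Wild type keeps sampling until it reaches its targets. That fits more total RNA, less target and tight binding in vitro, and overexpression would worsen it by outnumbering any recruiting partners.

Alternatively, the mutant's target complexes may sit in granules that pellet when you clear the lysate, especially if your input was taken before that spin.

Run the IP RNA on a Bioanalyzer, and compare supernatant and pellet for bait and targets. Excess rRNA supports misdirected clamping, whereas targets moving into the pellet suggest sequestration and call for gentler clearing or brief sonication. Spiking fly or yeast RNA into the lysis buffer will show whether clamping happens after lysis, which EDTA or ATP depletion should reduce.

For the next attempt, induce near-endogenous expression for a few hours, UV crosslink and wash stringently, with wild type alongside. If the mutant still loses, use wild-type CLIP to map the targets, since that protein already finds them.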